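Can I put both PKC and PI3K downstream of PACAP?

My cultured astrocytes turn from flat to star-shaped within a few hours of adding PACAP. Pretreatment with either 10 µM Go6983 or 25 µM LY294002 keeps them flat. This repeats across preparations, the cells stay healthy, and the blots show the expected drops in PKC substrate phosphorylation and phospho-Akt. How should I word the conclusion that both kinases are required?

Best answer: A drug can inhibit its intended kinase while stopping a response through another protein. Go6983 and LY294002 both reportedly affect L-type calcium channels, so your two hits could be one channel effect. That effect would also repeat, spare viability and leave you with those same blots.

Before writing "required", do the following.

1. Try chemically unrelated inhibitors, such as wortmannin at up to 1 µM and a PKC pseudosubstrate. Verify inhibition throughout, replenishing wortmannin because it decays.
2. If your astrocytes have functional L-type channels, test nifedipine and diltiazem separately.
3. Apply PMA and forskolin individually without PACAP. These test sufficiency only, and PMA misses atypical PKCs.
4. Titrate the drugs with and without PACAP. Be suspicious if keeping cells flat takes far more drug than suppressing the kinase.

If stars still form while a second inhibitor suppresses the kinase, the original hit was probably off-target. Channel blockers can mislead at high doses too, so confirm that explanation with knockdown and calcium measurements. For now, write "sensitive to Go6983 and LY294002".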